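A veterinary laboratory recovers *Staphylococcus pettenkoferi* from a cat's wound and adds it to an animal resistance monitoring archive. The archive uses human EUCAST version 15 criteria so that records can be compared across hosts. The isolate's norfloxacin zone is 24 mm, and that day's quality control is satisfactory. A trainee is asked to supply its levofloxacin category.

**1. Most people would first apply the 17 mm screen and record "susceptible, increased exposure" (I). Why is that unreliable here?**

The cutoff covers the whole genus, but this species usually produces zones near 36 mm. From such a large starting size, resistance may shrink the zone only to 22–25 mm. Satisfactory controls show that the test ran properly, without showing that the cutoff suits the organism.

**2. What should the trainee do?**

The trainee should hold the record and obtain a levofloxacin minimum inhibitory concentration (MIC). A value exceeding 1 mg/L means resistant, and one above 0.001 up to 1 mg/L means I. Resistance confirmed by a second method replaces the screening result. Without an MIC, the entry should read "not determined", with an explanation.

**3. Could the archive simply call every zone below 30 mm resistant?**

No, that figure is only an unvalidated prompt for testing, drawn from sparse evidence. The laboratory can assess it by plotting zones against MICs for this species, using one isolate per animal, and locating the main cluster's lower edge.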